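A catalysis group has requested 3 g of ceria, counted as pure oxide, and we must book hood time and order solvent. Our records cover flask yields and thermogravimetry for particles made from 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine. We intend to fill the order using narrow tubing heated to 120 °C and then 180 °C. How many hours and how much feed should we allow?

Mass equals rate multiplied by time only while the tube stays open. Heating creates solid, and an undivided precursor stream clogs, so a carrier must separate it into droplets.

Water does this and then vaporizes, while the high-boiling droplets remain liquid and react. Vapor occupies far more room than liquid, so it should sweep them toward the exit. This mechanism is inferred, but it implies omitting back pressure. Therefore, combine water at 1.5 mL/min with precursor at 2 mL/min while cold, and let it boil. Use 3 m of 1 mm bore per heated or cooling zone, secured into a shielded, vented receiver in the hood.

Only the precursor carries cerium, so the ceiling is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol = 17.2 mg/min. With fractional oxide recovery Y, the time is 3000/(17.2Y) minutes. Taking Y as roughly three quarters gives about four hours and half a litre of feed.

Confirm Y from early fractions corrected by thermogravimetry. Book spare time, because prolonged operation is unproven, and tell the group to expect crystals about double the flask size.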